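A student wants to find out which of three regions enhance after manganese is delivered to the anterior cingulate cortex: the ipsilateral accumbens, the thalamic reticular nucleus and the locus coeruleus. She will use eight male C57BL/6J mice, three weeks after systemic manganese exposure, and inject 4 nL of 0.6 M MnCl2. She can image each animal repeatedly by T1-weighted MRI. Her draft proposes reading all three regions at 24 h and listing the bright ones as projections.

**Question 1. What would her draft miss, and when should she scan?**

It would understate the earlier signal in the reticular nucleus and locus coeruleus. Both enhance by 6 h and fade by 24 h, while the ipsilateral accumbens continues to gain. Anatomy is a poor guide to this, since the remote locus coeruleus appears early and the accumbens keeps building despite its direct input. She should scan before injection and at 30 min, 6 h and 24 h. This is a usable schedule that hasn't been shown to beat other timings. One delayed scan at 24 h would suffice only if all her targets were known to hold or gain.

**Question 2. How should she turn the images into measurements?**

She should align them, normalize intensity and take the mean of a cube 0.3 mm wide in each target on each side. Dividing each delayed mean by the same cube's 30 min mean gives a 6 h ratio and a 24 h ratio. Comparing these reveals whether signal is rising or falling, but cannot tell her when it peaks. She should present enhanced volume separately, because a region can dim without shrinking.

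**Question 3. Can she list a bright locus coeruleus as a projection?**

She first needs to check for leakage, since early signal beside the fourth ventricle may arrive through cerebrospinal fluid. Using unsmoothed images from every session, she should compare the nucleus, the ventricle and lining without known input with their pre-injection values. The fluid and lining samples must avoid the nucleus, and a distant non-target region provides an estimate of scatter. If the nucleus alone rises beyond that scatter, leakage becomes less likely, although the fading is still unexplained. If fluid or lining also rises, she should report the enhancement with its route unresolved, even though a projection is known. In either case, she should keep all four scans and report both delayed times.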